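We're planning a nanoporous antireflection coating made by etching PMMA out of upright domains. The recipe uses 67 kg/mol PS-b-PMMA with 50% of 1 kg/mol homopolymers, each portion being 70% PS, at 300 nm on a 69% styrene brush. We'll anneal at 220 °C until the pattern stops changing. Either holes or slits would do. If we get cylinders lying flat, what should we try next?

Best answer. The stock suggestion is a longer anneal, but you will already be waiting until nothing changes.

Look instead at the pairing of a heavily diluted copolymer with a surface optimised for the undiluted one. Small chains are probably drawn to a rigid boundary by their ends, and in quantity they can make a different orientation the stable one.

Flat cylinders let your majority additive, short PS, coat the PS-rich brush. They are the expected product, and treating them as failed grafting would waste batch after batch.

With this much very short homopolymer, the neat rule points the wrong way: about 70% styrene gives horizontal cylinders but mostly vertical lamellae, even through 300 nm. Since slits are acceptable, keep the brush and change the morphology. Hold the loading at 50% and switch the homopolymer mixture to 20:80 PS:PMMA. Total PS then falls from 0.70 to 0.45, which should give lamellae. Avoid adding much more homopolymer, because PMMA-rich blends can disorder just above that loading. Some compositions have mixed orientations, so before etching the batch, fracture one sample and verify that the lamellae stand from brush to surface.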